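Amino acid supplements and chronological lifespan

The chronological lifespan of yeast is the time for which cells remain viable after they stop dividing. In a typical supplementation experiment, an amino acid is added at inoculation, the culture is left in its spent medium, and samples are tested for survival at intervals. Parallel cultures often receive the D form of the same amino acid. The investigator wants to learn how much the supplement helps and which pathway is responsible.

Compare both isomers with untreated cultures at matched doses spanning 5–30 mM, because a D baseline alone can conceal benefit. For serine in synthetic complete medium, expect L > D ≈ untreated at 5 mM, but L > D > untreated at 10–30 mM. A compound that neither replaces the nutrient nor alters pH may still extend life.

Test pathway mutants against their own untreated baselines at every dose, since high doses can mask a gene's role. These thresholds rest on limited evidence, so establish them afresh for each strain, medium and amino acid.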